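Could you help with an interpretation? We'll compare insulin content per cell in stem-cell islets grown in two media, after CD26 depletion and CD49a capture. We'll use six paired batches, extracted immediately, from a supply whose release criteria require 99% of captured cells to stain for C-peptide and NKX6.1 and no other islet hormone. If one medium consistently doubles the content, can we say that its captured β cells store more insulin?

A bulk value from marker-selected cells can shift simply because another lineage meets the selection rule in varying numbers. In this sort, δ cells can travel with β cells and dilute insulin per cell. That varies among laboratories, so uncharacterised fractions need an insulin/somatostatin check.

That explanation requires a sizeable population of other cells, however. Your release criteria already identify essentially every captured cell as β, independently of the beads, and the remaining 1% couldn't dilute the content by half. Analyse the paired batches as planned. A consistent doubling would mean that the captured β cells store more insulin.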